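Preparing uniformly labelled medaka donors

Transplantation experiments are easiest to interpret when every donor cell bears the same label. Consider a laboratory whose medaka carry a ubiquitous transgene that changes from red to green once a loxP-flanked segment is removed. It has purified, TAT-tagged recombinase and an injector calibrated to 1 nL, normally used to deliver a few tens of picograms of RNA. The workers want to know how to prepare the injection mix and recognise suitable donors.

Plan the dose of Cre protein in nanograms. Each RNA molecule yields many protein molecules, but injected enzyme is a single supply, which probably explains why RNA-sized doses fail. In zebrafish, 100 pg does nothing visible, 0.5 ng produces mainly mosaics, and 1 ng leaves about two thirds of carriers healthy and wholly converted. Around 10 ng, roughly half are dead or malformed.

That guidance has a narrow basis and is not established for medaka, so bracket it with 0.5, 1, 2 and 5 ng. The loading concentration in µg/µL is the dose in ng divided by the volume in nL, making these 0.5, 1, 2 and 5 µg/µL. Dilute freshly on ice and inject into the single cell.

Raise the test embryos beside uninjected and mock-injected siblings until the original red has had time to fade. Count an animal as converted only if it is evenly green and lacks red, because mosaics are green too. For each dose, multiply the healthy fraction by the fully converted fraction among healthy carriers, and prepare donors at the dose with the largest product.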